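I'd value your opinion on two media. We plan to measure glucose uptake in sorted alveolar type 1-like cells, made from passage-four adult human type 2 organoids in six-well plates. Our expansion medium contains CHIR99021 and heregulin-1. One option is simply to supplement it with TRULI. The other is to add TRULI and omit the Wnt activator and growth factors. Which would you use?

Your options differ in how hard they drive one change, and more drive helps only until the damage outweighs the gain. People folding DNA origami meet this when they prolong annealing for safety. Folding finishes within hours, and further warmth mainly adds clumps, probably of completed structures.

For you, the counterpart of those extra days is removing growth support during LATS inhibition. Markers look splendid, but adult organoids can turn compact and vacuolated and become difficult to separate unharmed. The reason isn't known. You would risk a thin sort and uptake values from damaged cells.

Use the supplemented complete medium, since AGER comes on without withdrawal. Try 10 µM TRULI for a week, feeding every two to three days. Darker, denser organoids are expected. They may still need thirty minutes in TrypLE at 37°C, so pipette and inspect every four minutes. You'll get a mixture whose AGER-positive cells are mostly transitional, so validate your sorting stain against intact stained organoids.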